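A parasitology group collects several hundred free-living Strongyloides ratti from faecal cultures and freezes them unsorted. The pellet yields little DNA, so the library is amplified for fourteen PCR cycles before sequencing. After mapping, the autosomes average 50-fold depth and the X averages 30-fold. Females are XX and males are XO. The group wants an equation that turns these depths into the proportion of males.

The usual equation, m = 2(1 − R), where R is X depth over autosomal depth, assumes that all chromosomes amplify equally. PCR, however, can under-represent very AT-rich fragments.

Let m be the male fraction, with each worm contributing equal DNA. The pool carries 2 − m X chromosomes per autosome pair, a copy ratio of 1 − m/2. If X fragments are recovered with relative efficiency b, then R = b(1 − m/2). Rearranging gives:

**m = 2(1 − R/b)**

Setting m to zero shows that b is the ratio in pure females. In amplified S. ratti libraries it can be about two-thirds, a shortfall attributed to an X only two percentage points or so poorer in GC. That alone can create an entire apparent male signal.

Here R is 0.60. Assuming b = 1 gives 80% males, whereas b = 2/3 gives a provisional 20%.

Evidence for that baseline is thin, and laboratories disagree. Before reporting a fraction, measure b in replicate libraries of known females, matching the pool's DNA input, polymerase, cycles, platform and mapping filters.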